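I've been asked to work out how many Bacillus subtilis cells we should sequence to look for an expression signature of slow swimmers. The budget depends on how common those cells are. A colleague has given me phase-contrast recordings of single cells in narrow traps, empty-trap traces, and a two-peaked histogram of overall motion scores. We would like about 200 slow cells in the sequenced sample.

The usual move would be to divide 200 by the lower peak's weight, but that peak can include capable swimmers that spent most of the recording in a temporary slow spell. I would overestimate how common lasting slowness is and sequence too few cells. More replicates wouldn't warn me.

So I'll return to the traces and compute SD(window)/SD(empty trap) over rolling 5-second windows, checking whether individual cells visit both levels. Assuming the pooled values, weighted equally by cell, show two modes, I'll cut where two fitted, weighted Gaussians cross. Each cell then gets q, its proportion of windows beneath the cut. My planning fraction f is the number with q above 0.9 divided by all cells. That cutoff is untested, so I'll try others. Mean q describes time spent slow and doesn't belong in this budget.

We need roughly 200/f usable cells. If f keeps decreasing as I analyze longer portions, that budget is a minimum and we need longer recordings. Before ordering, I also want unconfined tracking to check that a slow group exists outside the traps.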